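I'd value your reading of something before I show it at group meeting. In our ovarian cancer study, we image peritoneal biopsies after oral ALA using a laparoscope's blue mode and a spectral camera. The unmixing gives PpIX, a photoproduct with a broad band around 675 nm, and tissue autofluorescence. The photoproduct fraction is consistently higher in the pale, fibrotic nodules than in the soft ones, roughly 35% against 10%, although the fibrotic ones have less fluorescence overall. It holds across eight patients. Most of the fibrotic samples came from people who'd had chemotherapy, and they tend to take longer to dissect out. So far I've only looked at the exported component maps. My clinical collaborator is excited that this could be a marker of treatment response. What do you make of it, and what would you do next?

My best bet is photobleaching. Light converts PpIX into that photoproduct, so longer dissection under the laparoscope would give both dimmer nodules and a higher fraction. Since chemotherapy, fibrosis and dissection time go together, I wouldn't claim a response marker yet.

First, plot raw spectra, fits and residuals for both types. Without a distinct 675 nm bump, the broad component may just be absorbing mismatched collagen autofluorescence or, if your blue mode uses a filtered lamp, reflected red leakage. That rises with wavelength and would matter most in pale, dim nodules. Refit with a background measured from ALA-free fibrotic tissue plus a line whose slope can take either sign, and see whether the difference survives.

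If the band is real, plot its fraction against illumination time from the surgical videos, within patients where possible. Then image halves of a fresh soft nodule, one kept dark and one given a dissection's worth of laparoscope light. A rise towards 35% would support bleaching.

In future cases, image nodules before dissection, and compare with histological response.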